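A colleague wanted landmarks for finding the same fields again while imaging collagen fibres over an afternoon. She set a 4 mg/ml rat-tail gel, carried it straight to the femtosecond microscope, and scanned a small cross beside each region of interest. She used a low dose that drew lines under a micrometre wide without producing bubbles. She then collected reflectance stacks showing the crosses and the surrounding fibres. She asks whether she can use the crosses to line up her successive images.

She can go ahead. Writing in newly set collagen causes trouble when an expanding bubble is used to open a cell-sized lumen. The young gel fails to hold the expanded shape, so the channel closes as the gas goes. For that kind of work, the gel should spend about 24 hours hydrated before writing, and the lumens should be judged only after the bubbles clear.

Her dose, however, produced no bubbles. Lines under a micrometre wide are consistent with writing below the cavitation threshold. Nothing has been inflated, and no lumen has to remain open or carry fluid. Recasting and waiting a day would address a problem that these landmarks do not have.

The ordinary registration procedure is appropriate. She should locate each cross in the first stack, find it in each later stack, and shift the images until the centres coincide. She should then inspect the overlays for remaining drift or rotation and leave the marked areas out of her fibre measurements, since the laser has altered the collagen there.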